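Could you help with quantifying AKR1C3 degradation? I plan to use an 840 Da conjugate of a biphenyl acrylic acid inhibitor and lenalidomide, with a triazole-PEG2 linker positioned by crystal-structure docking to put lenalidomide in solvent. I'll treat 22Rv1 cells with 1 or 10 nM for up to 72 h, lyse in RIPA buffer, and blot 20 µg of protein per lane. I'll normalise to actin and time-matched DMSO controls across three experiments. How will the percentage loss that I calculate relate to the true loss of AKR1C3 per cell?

Let's start with what a quantitative blot works best on: a soluble protein that extracts consistently, gives an identifiable band, and sits beside a loading control that treatment leaves alone. We can check each property for this system.

First, could the protein vanish from our lysate without being destroyed? That happens with proteins that aggregate or move into an insoluble compartment. AKR1C3 is a soluble cytosolic enzyme of about 37 kDa, well expressed in 22Rv1 and readily extracted in RIPA. A sizeable share would have to enter the pellet to mislead us, and nanomolar conjugate gives us little reason to expect that. The conjugate should bind reversibly and come off in SDS, so it should neither shift the band nor hide the epitope.

Second, is the band really AKR1C3? AKR1C1 and AKR1C2 are very similar in sequence and size, and if they were detected but spared, we would underestimate loss. For example, if they supplied a fifth of the signal, a true 75% loss would read as 60%. That requires both a cross-reactive antibody and substantial amounts of those relatives. With AKR1C3 abundant in these cells and selective monoclonals readily available, ordinary antibody selection deals with this.

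Third, does actin stand in for cell number? Equal protein loading and actin normalisation could mislead us if treatment markedly changed cell size or actin content. At 1 or 10 nM, a change large enough to rival substantial degradation is unlikely. Slower growth alone is handled by equal loading, and our time-matched DMSO wells account for drift during culture. Any instability of the conjugate or imperfect linker geometry would reduce the actual degradation, which the blot would report correctly.

So, with an AKR1C3-selective antibody and both bands in the linear range, our calculated percentage should approximate the true average loss per cell, within ordinary blot precision. We take one minus the treated AKR1C3-to-actin ratio divided by the matched DMSO ratio, and multiply by 100.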